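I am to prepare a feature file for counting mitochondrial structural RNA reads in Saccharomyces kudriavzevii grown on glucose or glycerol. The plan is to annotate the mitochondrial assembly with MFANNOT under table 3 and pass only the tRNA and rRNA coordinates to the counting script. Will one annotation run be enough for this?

Only protein-coding genes have boundaries that depend on picking a start codon. For those, MFANNOT under table 3 can pick an AUA and misplace the 5′ end in budding yeasts. If I needed them, I would compare starts from tables 3 and 4 against curated homologs. My file, though, will contain just tRNAs and rRNAs, which are never translated and have no start codons to get wrong. That comparison would add nothing here. I will run table 3 once, give the RNA features their routine review and start counting.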